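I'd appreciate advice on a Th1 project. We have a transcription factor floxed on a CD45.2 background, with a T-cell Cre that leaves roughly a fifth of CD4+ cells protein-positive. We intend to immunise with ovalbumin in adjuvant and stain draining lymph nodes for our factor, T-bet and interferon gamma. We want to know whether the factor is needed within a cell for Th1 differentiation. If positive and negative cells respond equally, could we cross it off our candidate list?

Equal responses would not be enough, because both populations might be responding badly. That is what happens to mesenteric lymph node Th2 cells when Bcl11b is deleted with dLck-iCre and mice are infected with Heligmosomoides polygyrus bakeri. The cells that keep the protein are impaired like the deleted ones, yet mutant cells have an intrinsic defect. It isn't established that this carries over to your factor or to immunisation, so build the experiment to tell you whether your positive cells are a sound reference.

1. Put separate control mice in the very first cohort. The best choice carries your Cre without the floxed allele. Match the antigen dose, adjuvant, route and harvest day.

2. Measure the T-bet+ interferon gamma+ frequency in control CD4+ T cells and in both populations from the mutants, using identical stimulation and gates.

3. Look first at protein-positive mutant cells versus cells from the control mice, since this determines how to read everything else. If they respond alike, your positive cells are usable internal controls. If the positive cells are weaker, their agreement with deleted cells leaves an intrinsic requirement entirely possible.

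4. Have mixed bone marrow chimeras planned for that outcome. Lethally irradiate CD45.1 hosts and supply your CD45.2 mutant marrow together with CD45.1/CD45.2 Cre-negative floxed marrow at 1:1. This places independently derived control cells in the same surroundings as the mutant cells.

5. Let at least eight weeks pass, then immunise as before.

6. Stain the draining nodes for both CD45 variants. Set aside host cells, which carry CD45.1 alone, and calculate the T-bet+ interferon gamma+ fraction of CD4+ T cells separately for each donor.

7. Compare the donors mouse by mouse. Where control cells respond and mutant cells fall behind them, the mutant defect is intrinsic.

If both populations in your mutants turn out weak, keep the factor on your list and start the transplants.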